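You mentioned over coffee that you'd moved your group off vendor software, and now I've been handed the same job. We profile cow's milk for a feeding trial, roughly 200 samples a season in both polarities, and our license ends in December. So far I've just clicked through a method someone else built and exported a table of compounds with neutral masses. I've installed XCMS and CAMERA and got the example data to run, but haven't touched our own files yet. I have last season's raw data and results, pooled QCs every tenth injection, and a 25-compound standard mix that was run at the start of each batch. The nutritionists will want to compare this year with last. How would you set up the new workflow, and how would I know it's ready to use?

I'd stay with XCMS and CAMERA, and reprocess last season's raw files through the same script as this year's, because tables from different software aren't comparable. Before December, export the old method settings, libraries and results, including m/z, retention times and adducts.

Convert to centroided mzML with MSConvert, and tune on one batch's QCs and standard mix, keeping polarities separate. Start centWave around 15 ppm for a QTOF or 5 for an Orbitrap, with peak widths measured from your chromatograms. Compare prefilter = c(0, 0) with the default c(3, 100), and keep the strictest setting that preserves your standards' adducts and fragments. CAMERA needs two related ions to infer a mass, and on TripleTOF data the default can drop the weaker one. It may be harmless on instruments reporting larger intensities. Then align, group, fill gaps, correct drift using the QCs and run CAMERA. XCMS reports ions, so expect several rows per compound, and check CAMERA's neutral masses before trusting them.

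I'd call it ready when:

- Every standard the old method detected is found, with the right neutral mass within 5 to 10 ppm or an explained exception, such as forming only one ion.
- Most features have QC RSDs below 30%, with the standards below about 15 to 20%.
- Last season's main compounds and diet effects reappear, and you can explain disagreements from the chromatograms.
- A second batch passes without retuning.

Then lock the settings and package versions with renv. Reprocessing won't remove instrument differences between years, so run last season's pool or 10 to 20 stored samples alongside the new ones. If none survive, compare treatment effects within each year, and freeze a long-term reference milk now.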